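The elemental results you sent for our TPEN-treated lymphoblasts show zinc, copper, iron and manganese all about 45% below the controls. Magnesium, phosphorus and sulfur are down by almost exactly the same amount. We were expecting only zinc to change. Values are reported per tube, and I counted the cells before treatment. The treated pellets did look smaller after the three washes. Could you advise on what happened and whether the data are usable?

The treated tubes almost certainly contained about 45% less cell material. Phosphorus, sulfur and magnesium track biomass, and their falling in step with the metals fits your smaller pellets. TPEN probably slowed growth or caused apoptosis after you counted, and fragile cells were then lost in the washes.

The data are usable once normalized. Divide each metal by sulfur or phosphorus in the same tube and compare those ratios across replicates, checking that zinc is well above the blank. On the figures you describe, zinc per unit biomass will be essentially unchanged, so these samples do not show selective depletion. That is plausible even if TPEN worked, because it can bind the small labile pool without removing much total zinc. Interpret the ratios cautiously if many cells were dying.

For the repeat, choose a dose and time that keep viability above about 90%, starting with 1 to 5 µM for 4 to 6 hours. Wash in cold, metal-free buffer at about 300 g for 5 minutes, then count and take a protein aliquot from the final suspension. Submit equal cell numbers with a wash blank, and include TPEN plus equimolar zinc. Keep measuring all four metals, since TPEN can also remove copper, manganese and some iron, and zinc rescue won't tell you which metal matters because it simply occupies the chelator.

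To confirm chelation, use FluoZin-3 AM or look for reduced MT2A expression. If you need total zinc to fall, several days in medium with Chelex-treated serum is the better approach.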